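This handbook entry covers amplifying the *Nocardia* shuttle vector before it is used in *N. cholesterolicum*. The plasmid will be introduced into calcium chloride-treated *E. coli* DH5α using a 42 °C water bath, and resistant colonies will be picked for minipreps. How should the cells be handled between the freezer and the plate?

Room-temperature washes are recommended when *N. cholesterolicum* is prepared for electroporation, because ice-cold preparations transform poorly. Here the recipient is *E. coli* and the method is heat shock, so keep the ice.

1. Thaw the cells on ice to preserve competence.
2. Add plasmid and leave on ice for 30 minutes, because the method relies on cold followed by sudden warming.
3. Heat at 42 °C for 45 seconds to promote uptake, then ice for two minutes.
4. Recover in SOC for an hour at 37 °C so that resistance develops, then plate on selective agar.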